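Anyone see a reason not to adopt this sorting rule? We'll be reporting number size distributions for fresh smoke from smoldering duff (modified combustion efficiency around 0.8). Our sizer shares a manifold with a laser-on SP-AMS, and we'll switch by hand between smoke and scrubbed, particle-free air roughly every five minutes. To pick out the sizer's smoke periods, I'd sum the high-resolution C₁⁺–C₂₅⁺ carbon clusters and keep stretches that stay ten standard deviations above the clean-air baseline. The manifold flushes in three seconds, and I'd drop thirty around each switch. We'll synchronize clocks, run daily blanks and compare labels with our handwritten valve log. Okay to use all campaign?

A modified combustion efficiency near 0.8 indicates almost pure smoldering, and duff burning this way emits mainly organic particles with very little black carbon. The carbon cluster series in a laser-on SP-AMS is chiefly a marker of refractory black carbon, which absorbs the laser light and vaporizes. But does this rule need the ions to come from black carbon? Organic particles also yield bare carbon ions in the instrument, and fresh smoldering smoke supplies a great deal of organic mass. That contribution would distort a reported soot concentration. Here the reported quantity comes from the sizer, and the sum only has to distinguish smoke from scrubbed, particle-free air. A carbon ion made from a smoke particle marks a smoke period however it was formed, so the interference helps the sum clear the threshold.

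Could clean air be labeled as smoke? It carries no particles to supply those ions, and ten standard deviations makes a sustained chance crossing negligible. The thirty seconds dropped at each switch is ten times the flush time, which should cover carryover. Daily blanks track the baseline, and synchronized clocks keep the two records aligned. If a weak smoke period did fall below the threshold, the planned comparison with the valve log would reveal it, and its sizer data would still be there.

Adopt the rule as written for the whole campaign.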